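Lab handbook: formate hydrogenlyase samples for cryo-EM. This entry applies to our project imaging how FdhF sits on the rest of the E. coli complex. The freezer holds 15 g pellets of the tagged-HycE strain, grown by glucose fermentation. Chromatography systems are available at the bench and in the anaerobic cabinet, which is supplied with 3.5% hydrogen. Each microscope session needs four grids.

1. Stay at the bench from lysis to freezing. The cabinet's atmosphere preserves hydrogenase activity but costs nearly all the FdhF, while air retains some.
2. Collect the earlier main sizing peak, which includes the membrane arm.
3. Verify co-eluting 80 kDa FdhF by mass spectrometry. Peak shape cannot establish its presence, and this procedure rests on one laboratory's experience.
4. Classify particles for FdhF density, since only some will have it.
5. Label the structure as air-exposed, because oxygen harms the [NiFe] site and can detach the membrane arm.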